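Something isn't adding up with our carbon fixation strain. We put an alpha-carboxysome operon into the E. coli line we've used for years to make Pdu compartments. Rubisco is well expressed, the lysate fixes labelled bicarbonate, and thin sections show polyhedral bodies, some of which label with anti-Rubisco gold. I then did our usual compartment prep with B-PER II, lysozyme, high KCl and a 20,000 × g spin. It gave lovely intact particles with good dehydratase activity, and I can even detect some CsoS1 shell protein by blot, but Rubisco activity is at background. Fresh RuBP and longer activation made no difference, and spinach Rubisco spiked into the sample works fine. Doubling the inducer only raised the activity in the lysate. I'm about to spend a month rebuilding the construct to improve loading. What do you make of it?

Hold off on rebuilding, because I think you've purified Pdu compartments and discarded the carboxysomes. Despite their similar sizes, each type's standard prep can recover its own enzyme with no detectable activity from the other. CsoS1 can be incorporated into Pdu shells without Rubisco, or carried over as fragments, while the gold labelling suggests Rubisco is already being packaged.

Split your next culture before lysis and give half your usual prep. For the other half, use sonication or a French press in TEMB (Tris, EDTA, magnesium and bicarbonate, pH 8) with 10% CelLytic B and protease inhibitors. Clear at 12,000 × g for 10 minutes, pellet at 47,000 × g for about 30 minutes and run a 10 to 50% sucrose gradient at 105,000 × g for 30 minutes. Keep the protocols separate, since the selectivity is unexplained and a blend may not recover both. Assay both enzymes in both preps. Rubisco, CsoS2 and CsoS1 peaking together with intact particles would vindicate your construct.

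Recovery may differ between hosts, so keep every fraction and follow total Rubisco activity alongside blots for Rubisco, CsoS2 and dehydratase. If Rubisco remains in the 20,000 × g supernatant, spin that at 50,000 × g for 30 minutes and examine the pellet by EM. Rubisco in the initial debris suggests clumping or incomplete lysis. If it stays soluble, it was either released or never packaged.

Meanwhile, put the unchanged plasmid into a host without Pdu genes. If only that strain yields loaded carboxysomes, Pdu interference is the likely problem. I'd rebuild only if loading fails there too.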